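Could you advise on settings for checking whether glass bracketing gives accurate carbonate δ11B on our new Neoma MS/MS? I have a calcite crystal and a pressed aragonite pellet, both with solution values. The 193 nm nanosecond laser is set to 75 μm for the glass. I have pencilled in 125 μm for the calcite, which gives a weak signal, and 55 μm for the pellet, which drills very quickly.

Run all three at one diameter, within 10 μm, with identical fluence, repetition rate and mode. Let the calcite's signal decide that diameter. A carbonate beam wider than the glass beam tends to raise δ11B on this instrument, despite the drop expected from plasma loading and older machines. Narrowing the pellet's beam to equalise ablated mass only costs precision, because equal diameters work best even at about double the ablation rate. The rise has little independent confirmation, so also try wider calcite spots against unchanged glass, and check the matched results against your solution values.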